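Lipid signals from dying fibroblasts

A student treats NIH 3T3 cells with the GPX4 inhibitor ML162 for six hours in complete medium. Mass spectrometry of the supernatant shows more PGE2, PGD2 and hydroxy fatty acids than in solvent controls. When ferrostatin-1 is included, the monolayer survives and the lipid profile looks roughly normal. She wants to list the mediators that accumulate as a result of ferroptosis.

A rescue must be measured from the inhibitor's own baseline. Ferrostatin-1 can depress prostaglandin release in healthy fibroblasts, possibly because synthesis needs lipid peroxides. A fourfold induction combined with a general fall to one quarter would therefore mimic perfect rescue.

The experiment requires five parallel conditions with equal serum and incubation time: solvent (V), inducer (I), ferrostatin-1 (F), both compounds (IF) and cell-free medium (M). Count live and dead cells, confirm that F is quantifiable, and estimate basal suppression as F/V.

Next, compare I/V with IF/F through the interaction term of a two-way ANOVA on log concentrations, reporting confidence intervals and absolute values. Blockade beyond the basal effect gives an IF/F close to one and well below I/V. Similar ratios leave the cause undecided.

List a mediator as released only when I exceeds M as well as V. Many oxylipins come with the medium and merely persist once cells stop consuming them.

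Finally, corroborate with another inducer and with FSP1 overexpression, judged against uninduced overexpressing cells. Neither rescue separates peroxidation from death itself.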